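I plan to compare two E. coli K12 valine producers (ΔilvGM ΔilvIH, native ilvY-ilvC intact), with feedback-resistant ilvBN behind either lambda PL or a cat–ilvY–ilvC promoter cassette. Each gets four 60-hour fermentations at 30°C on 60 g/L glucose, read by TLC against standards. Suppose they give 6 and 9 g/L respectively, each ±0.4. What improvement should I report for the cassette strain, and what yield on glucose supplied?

The comparison rests on two titres read against standards, so the first question is whether the TLC error cancels. A proportional calibration error cancels in the ratio, although it remains in the yields. A background contribution or a saturating stain does not cancel, and broth contains salts and other amino acids that pure standards lack. Still, explaining the gap would take about 3 g/L of extra co-migrating material in one strain alone. That is unlikely for closely related producers in the same medium, with samples diluted into the range of the standards. Stain saturation would tend to understate the improvement.

The strains also differ in more than promoter strength, since the cassette brings cat and another copy of ilvY, and responds to the product of the enzyme it controls. These features could contribute to the gain, but they are part of the construct being tested. Likewise, PL would be repressed at 30°C if the host carried cI857, but no repressor is described, and 6 g/L from a strain lacking the other synthases indicates substantial expression. The comparison therefore holds for the two constructs as built.

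The titre increase is (9 − 6)/6, or 50%. Propagating ±0.4 g/L on each value gives about ±12 percentage points, or about ±6 as a standard error if those figures are standard deviations of the four fermentations. Both strains receive the same glucose, and any left unconsumed does not affect a yield defined on glucose supplied.

The result to report is a 3 g/L, or 50%, improvement in valine titre for the cassette strain (1.5-fold). Its yield on glucose supplied is 9/60, or 0.15 g/g, compared with 0.10 g/g for the PL strain, each about ±0.007 g/g. These correspond to about 0.23 and 0.15 mol/mol, comfortably below the theoretical limit of about one valine per glucose.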